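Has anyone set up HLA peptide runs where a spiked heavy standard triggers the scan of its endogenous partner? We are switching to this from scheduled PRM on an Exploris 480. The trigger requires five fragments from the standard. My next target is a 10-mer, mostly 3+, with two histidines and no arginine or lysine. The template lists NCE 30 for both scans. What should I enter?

Start near 16 for both. Triggered scans still isolate individual precursors, so the usual reasoning holds: when charge exceeds the Arg+Lys+His count, the optimum can be about half the default. Your 2+ might prefer ten units more, though that offset is poorly established. Don't choose 22 to protect the trigger. Five specific fragments can already be plentiful in the mid-teens, and harder collisions can destroy them. Check by infusing the standard at NCE 4 to 42, in steps of 2, and maximizing the fifth-ranked intensity among backbone fragments at least three residues long.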